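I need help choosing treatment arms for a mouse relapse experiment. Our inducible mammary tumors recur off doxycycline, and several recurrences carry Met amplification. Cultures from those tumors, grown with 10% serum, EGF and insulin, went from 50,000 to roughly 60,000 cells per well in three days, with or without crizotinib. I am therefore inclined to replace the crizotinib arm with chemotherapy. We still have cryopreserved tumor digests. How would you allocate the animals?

Keep the crizotinib arm for now. Your controls managed only about a quarter of a doubling, so even complete arrest would have been hard to see. Cells with amplified Met can remain dependent on HGF, its ligand. They may receive it from stroma in the mouse and lack it in your medium, however rich that is otherwise.

Before assigning animals, thaw the digests directly into medium containing 250 ng/mL HGF, without doxycycline. Leave a small portion unsupplemented, since experience differs among laboratories and you need to verify the requirement in your model. Use qPCR to confirm that early passages retain the tumors' Met copy number.

Next, count cells before and after three days of vehicle or 500 nM crizotinib, in both the presence and absence of HGF. Include a non-amplified culture. Express growth as log2(final/starting), judge the drug within each HGF condition, and blot for phospho-Met.

If HGF produces growth that crizotinib removes, the arm deserves its animals. If the cells multiply equally well with phospho-Met suppressed, you have grounds for replacing it.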